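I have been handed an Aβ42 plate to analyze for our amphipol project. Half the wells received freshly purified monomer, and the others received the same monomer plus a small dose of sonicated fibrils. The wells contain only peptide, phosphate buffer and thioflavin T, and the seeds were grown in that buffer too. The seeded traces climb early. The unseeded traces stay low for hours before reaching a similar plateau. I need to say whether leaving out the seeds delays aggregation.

Can I take those hours of low signal at face value? Fluorescence depends on how much fibril exists and on whether the dye can reach it. When Aβ42 monomer is incubated with non-ionic amphipol, fibrils can be plentiful while the trace barely moves, possibly because polymer covers the binding grooves. With that mixture, I would want electron micrographs before claiming any delay.

These wells hold only peptide, buffer and dye, however, and the seeds brought no polymer with them. There is no additive to mask the fibrils in either group. The shared plateau also fits a similar dye response in both, so the ordinary kinetic analysis applies.

I will subtract the buffer and dye blank, scale each trace between its baseline and plateau, and find the time at which it crosses one half. Then I will compare those half-times between groups, showing the spread among wells. My report can say that fibrils form later without seeds, and I do not need microscope time to support that.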